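In a sandwich immunoassay that detects purified plasma vesicles by two surface proteins, Tween-20 can raise the signal instead of removing it, nearly tripling it at 15%. Anyone using it as a lysis control may then dismiss real vesicle signal as nonspecific. A two-marker sandwich detects any object carrying both accessible markers, so signal does not prove that vesicles are intact, and disruption need not remove it.

One possible explanation for the rise is that Tween-20 splits vesicles into fragments that still carry both markers. It might instead make existing particles easier to detect, for example by unmasking epitopes. Either way, match detergent across samples, blanks and calibrators.

Sonication for 20 minutes can bring the signal near background and is a workable negative control if both antigens survive. It may make fragments too small to carry both markers, or it may simply damage the epitopes. Treat that time as a starting point for your sonicator, and keep samples cool.

Both effects are known from limited measurements on one commercial plasma vesicle standard (Hansabiomed HBM-HCT-30/5), using CD81 capture and CD63 detection in a digital bead assay. They shouldn't be assumed for other vesicle sources or marker pairs, and stronger detergents may behave differently. By default, verify any disruption control on your own material, which costs only a few wells.

Split one preparation into untreated, Tween-20 (1%, 5% and 15%) and cooled sonication (5 and 20 minutes) aliquots. Assay equal inputs in replicate with matched blanks. Wherever the signal falls close to the blank, assay each antigen separately to confirm that both survive.

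If antigens are lost or nothing removes the signal, first try adjusting the sonication or using a stronger detergent.

To increase the signal deliberately, titrate Tween-20 up to 15%. The reading may then no longer represent intact vesicles, and a better detection limit isn't established, so adopt it for sensitivity only if yours improves.

Detergent lysis remains appropriate for measuring internal cargo, and untreated samples work for comparing relative amounts of one preparation. Keep an existing detergent control if it removes the two-marker signal in your assay while leaving each antigen detectable. If the blank-corrected signal persists or rises, reject that control and try sonication, holding it to the same standard.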